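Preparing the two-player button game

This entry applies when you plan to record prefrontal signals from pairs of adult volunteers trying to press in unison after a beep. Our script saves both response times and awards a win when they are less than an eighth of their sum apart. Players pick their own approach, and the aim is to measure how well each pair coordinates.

1. Pilot first, because results differ between labs.
2. Plot response times and raw gaps. Wins alone mislead, since racing often wins and waiting widens the margin.
3. If racing is common and often wins, try substituting (exp(t) − 1)/2.5 for each time t below 1.6 seconds, in the margin only. This smoothly tightens fast trials.
4. With that change, tell players that speed makes the game harder, so they know its cost. Withhold the formula.
5. Pilot any change again before recording, because its effect on behavior isn't established.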